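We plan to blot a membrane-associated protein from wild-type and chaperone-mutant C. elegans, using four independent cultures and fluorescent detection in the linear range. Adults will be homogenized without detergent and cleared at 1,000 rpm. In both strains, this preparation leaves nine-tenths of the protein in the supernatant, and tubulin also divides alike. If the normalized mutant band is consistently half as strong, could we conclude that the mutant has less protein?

Best answer: You are judging a whole sample from the part that survives a cleanup. That goes wrong when the cleanup takes a different proportion from each group. For membrane proteins in detergent-free worm homogenates, even your slow spin can pellet far more in one genotype, halving its band with no fall in the total.

The distortion requires unequal recovery, however, and yours is nine-tenths in both strains. The supernatant ratio equals the total ratio multiplied by 0.9/0.9, so the loss cancels. Tubulin introduces no distortion either, since it partitions alike.

So yes, a consistently halved band would mean about half as much protein. Run the cleared lysates as planned, normalize to tubulin, and report the ratio with its uncertainty across the four cultures.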